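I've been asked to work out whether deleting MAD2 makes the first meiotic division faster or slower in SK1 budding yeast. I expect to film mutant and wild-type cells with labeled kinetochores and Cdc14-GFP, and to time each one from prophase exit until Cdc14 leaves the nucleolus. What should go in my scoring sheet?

First, I'll give the time from kinetochore reclustering to splitting its own column. SK1 mad2Δ cells are slow over that stretch, yet reach Cdc14 release sooner overall, so my single total would hide the delay.

They also often release Cdc14 before splitting, so release alone can't establish anaphase I. I'll plot release time minus splitting time per cell, keeping the negatives, with mad3Δ as a checkpoint-loss control that shows neither effect. For metaphase I, I'll use Rec8-GFP sister strains and count from splitting to bulk Rec8 loss.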